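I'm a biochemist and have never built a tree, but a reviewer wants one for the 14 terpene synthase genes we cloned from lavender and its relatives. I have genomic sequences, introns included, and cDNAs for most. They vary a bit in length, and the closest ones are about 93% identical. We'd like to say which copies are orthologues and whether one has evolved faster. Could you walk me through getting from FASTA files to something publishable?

Build a maximum likelihood tree from the coding sequences, since introns align poorly between distant copies. Where you lack cDNA, infer the exons from the closest cDNA and check that they translate cleanly.

Add 30 to 50 characterised terpene synthases from GenBank, including lavender, mint and sage, because orthology is hard to judge from your clones alone. Copalyl diphosphate and kaurene synthases are the usual outgroup.

Align the proteins with MAFFT L-INS-i, then use PAL2NAL to make the matching codon alignment. Inspect both in AliView and remove the variable transit peptide region, keeping codons intact. Submit the proteins to the IQ-TREE web server with automatic model selection and 1,000 ultrafast bootstraps, treating 95 or above as strong support. If close copies remain unresolved, analyse their DNA.

Likely orthologues form supported groups that mirror the species relationships. Call them putative, since you may have missed copies.

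To test rates, use codeml in PAML on the relevant subfamily, comparing one shared dN/dS ratio against a separate ratio for your candidate with a likelihood ratio test. That detects changed selection, while Tajima's relative rate test in MEGA asks simply whether it evolved faster. Choose the candidate beforehand, or correct for multiple tests.

Draw the tree in iTOL with support values, accessions and a scale bar. Report software versions and the model, and supply the alignment.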